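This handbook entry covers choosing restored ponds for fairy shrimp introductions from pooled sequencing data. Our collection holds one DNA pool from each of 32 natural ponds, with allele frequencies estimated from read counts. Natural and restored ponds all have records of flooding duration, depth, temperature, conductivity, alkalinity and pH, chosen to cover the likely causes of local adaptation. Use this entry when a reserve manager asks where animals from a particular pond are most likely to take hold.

1. Standardize the natural ponds' measurements and reuse that scaling for restored ponds, so that differences share units.
2. Retain all L SNPs passing quality and frequency filters, because selecting outliers offers no dependable gain. Set K from a genetic PCA to account for structure.
3. Fit one latent factor mixed model per measurement: `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` in LEA, with frequencies Y and environments X. This is the critical step. With so few pools, a combined fit apportions effects erratically between related measurements such as depth and flooding duration. That noise can cost more than the double-counting in separate fits, provided the true drivers were measured.
4. Join the six vectors as columns of B and calculate the geometric offset, dᵀBᵀBd/L, where d holds the source-to-destination differences. Adding six individual offsets would lose the cross terms.
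5. Recommend low-offset ponds, since they imply less maladaptation.
6. Repeat without each pool in turn, and compare with squared Euclidean distance. Field validation is lacking, so flag ponds whose positions shift.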